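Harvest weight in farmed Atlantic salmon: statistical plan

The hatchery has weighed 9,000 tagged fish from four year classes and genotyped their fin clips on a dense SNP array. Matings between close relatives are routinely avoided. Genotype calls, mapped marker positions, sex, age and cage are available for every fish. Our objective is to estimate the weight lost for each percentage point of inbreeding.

The primary predictor will be F_ROH, calculated as the summed length of runs of homozygosity above 1.5 Mb divided by the length of the salmon autosomal assembly. Runs will be identified in PLINK from quality-filtered calls that have been neither imputed nor pruned. As the standard settings were established for human arrays, we will revalidate the length, density and heterozygote thresholds before examining weights.

We prefer this to the customary F_UNI because harmful recessives are probably mostly rare. A long run makes such alleles homozygous whether or not they are typed, whereas scattered homozygous common SNPs say little about them. Counting those SNPs is expected to scale the slope by about var(F_ROH)/var(F_UNI). Avoiding close matings tends to lower this ratio, and weighing additional fish would not raise it.

We will model weight on F_ROH, sex, age, year class, cage and ten principal components, accounting for family, and report one hundredth of the slope.

Support for this choice varies between laboratories. We will therefore compare the two slopes against the variance ratio and fit both predictors simultaneously. If F_UNI prevails, we will consider common causal variants.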